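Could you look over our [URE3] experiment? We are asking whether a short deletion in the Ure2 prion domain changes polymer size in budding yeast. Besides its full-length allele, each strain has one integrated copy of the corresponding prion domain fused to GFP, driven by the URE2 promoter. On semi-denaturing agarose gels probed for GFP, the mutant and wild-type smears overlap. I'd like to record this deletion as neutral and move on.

Hold off until you have seen the polymers without the GFP fusion. A co-expressed prion-domain fragment can erase a mutation's size effect, even at single copy, from the native promoter and with the matching mutation. This is known for one Sup35 deletion, so whether it happens with Ure2 needs checking.

1. Make wild-type and mutant strains that carry the same [URE3] variant and lack the fusion. Confirm matched Ure2 levels, repeat the gel and probe with a Ure2 antibody. This comparison decides your question.
2. If later work needs a tag, put a small epitope on full-length Ure2, with the deletion in the mutant's copy.
3. Run the tagged and untagged pairs together. Keep the tag only if it preserves the direction and rough size of any difference.
4. Check a small or absent shift by following seed recovery after partial guanidine depletion in fusion-free cells, working out the timing for [URE3].

The deletion may well prove neutral. For now, record "no detectable size difference in the presence of the prion-domain fusion."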